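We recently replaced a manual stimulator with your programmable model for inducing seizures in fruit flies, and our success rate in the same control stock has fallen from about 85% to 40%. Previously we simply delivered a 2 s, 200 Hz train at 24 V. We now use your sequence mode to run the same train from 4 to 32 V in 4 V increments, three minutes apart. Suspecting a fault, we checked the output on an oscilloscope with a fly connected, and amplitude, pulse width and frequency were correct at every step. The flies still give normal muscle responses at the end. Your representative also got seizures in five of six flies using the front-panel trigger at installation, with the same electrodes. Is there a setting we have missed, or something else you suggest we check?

The likeliest cause is the ascending sequence itself. In some stocks, trains too weak to trigger a seizure appear to suppress later ones, even with five-minute rests. Your oscilloscope checks and the installation results argue against a fault, and normal muscle responses don't exclude this suppression.

To check, randomize fresh flies between the full ramp and a sequence of just 24, 28 and 32 V, about 20 each, and compare the fractions seizing. Delay the short sequence by 15 minutes to match time mounted. I'd expect it to restore roughly 85%. If it doesn't, try it without the wait, compare it with front-panel triggering, and check that pulse width, polarity and isolation match your old setup.

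For routine induction, keep your single 24 V train. For thresholds, don't score ramp failures as "above 32 V". Give each fly one voltage and fit the fraction seizing across four or five voltages, using 10 to 15 flies at each.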